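Getting live gas-exchange cells from adult lung organoids means steering their fate. I read that withdrawing growth signals while inhibiting LATS kinases gives strong markers but, for unknown reasons, can leave clumps that resist separation into intact cells. The inhibitor alone is gentler.

Bacterial extracts for making protein are prepared by breaking cells with ultrasound. Doubling the optimal energy lowers their activity, possibly by releasing interfering debris. In both cases, the most forceful treatment can cost the very product it was meant to supply.

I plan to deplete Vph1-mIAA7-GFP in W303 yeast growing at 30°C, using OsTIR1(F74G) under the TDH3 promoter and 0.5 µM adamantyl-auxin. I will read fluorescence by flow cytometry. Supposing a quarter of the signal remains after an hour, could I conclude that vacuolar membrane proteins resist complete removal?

I too have picked an extreme without trying the middle, and output can be falling by then. Receptor expression is my sonication energy, and lost Vph1 is my yield. The mechanisms need not match: surplus receptor may occupy target and ubiquitin ligase separately instead of joining them, though that is unproven. I could be blaming the membrane for my own promoter choice.

So that conclusion would not follow. The very strong TDH3 promoter can leave more target than the moderate ADH1 promoter, and destroy more before treatment. ADH1 already supplies enough receptor to remove about 90% of Vph1 in 30 minutes and over 95% in 60. I will integrate the ADH1 version, subtract untagged background, and repeat both time points before interpreting any remainder.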